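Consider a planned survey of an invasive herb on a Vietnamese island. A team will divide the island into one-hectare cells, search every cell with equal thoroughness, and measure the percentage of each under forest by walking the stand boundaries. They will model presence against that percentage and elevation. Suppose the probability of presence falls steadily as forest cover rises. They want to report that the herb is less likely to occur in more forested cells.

Question 1. When is a falling land cover curve unsafe to read this way?

It is unsafe when the predictor is a consensus score, whose low values can mean either little cover or disagreement among source maps.

Question 2. Does that apply here?

No. Forest is measured on the ground, so a low value means little forest. Every cell is searched equally, so collectors' preferences cannot shape the curve either.

Question 3. What should the team do?

They should read the curve as usual and report that the herb occurs less often as forest cover increases.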